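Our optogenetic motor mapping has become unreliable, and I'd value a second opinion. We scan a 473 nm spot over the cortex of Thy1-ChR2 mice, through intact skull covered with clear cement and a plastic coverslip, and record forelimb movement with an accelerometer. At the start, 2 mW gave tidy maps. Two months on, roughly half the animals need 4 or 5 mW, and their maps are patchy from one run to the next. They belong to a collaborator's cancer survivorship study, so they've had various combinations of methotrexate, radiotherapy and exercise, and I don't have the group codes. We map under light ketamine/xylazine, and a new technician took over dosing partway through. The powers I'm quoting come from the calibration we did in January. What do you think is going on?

My first suspect is anesthetic depth. Motor maps are very sensitive to it, your dosing changed hands, and variation between runs fits a fluctuating state better than a fixed optical loss. Reduced light delivery may be raising thresholds as well. In order of likelihood:

1. The mice may be deeper, or mapped at a different time after injection. Compare both people's doses, dilutions, injection technique and top-ups, and use same-day weights, since treated mice may be lighter or more sensitive. Map at a consistent breathing rate and reflex level, hold temperature at 37°C, and top up with ketamine alone, typically a quarter to a third of the initial dose, as your protocol allows.
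2. The preparations may transmit less light. Over two months, skull can cloud, cement can lift and plastic can scratch. Radiotherapy can also degrade implanted acrylic and cement windows. Your plastic may differ, but ask whether the windows were in the beam. Compare vessel sharpness with early photographs, then clean or replace damaged coverslips where possible.
3. The January calibration may no longer hold. Measure power and spot size at the sample, across the field and over several minutes after warm-up. A steady loss should affect every mouse, but an unstable laser could mimic your problem.
4. The treatments may have changed cortical excitability or muscle strength. That could be a real finding, but you can only claim it once the others are excluded.

Measure the laser first, since it takes minutes, and check the accelerometer mounting while you're there. Then plot thresholds by date and by who dosed. Finally, have the original person dose two good and two bad mice, and retest one hotspot every few minutes. Thresholds that fall toward 2 mW as the animal lightens implicate anesthesia. Consistently high thresholds suggest optics if the vessels are blurred, and biology if they're sharp.

If ketamine/xylazine stays erratic, consider a continuous infusion or awake mapping after habituation. Stay blinded, and ask someone holding the codes to check whether the affected mice cluster by treatment, and whether treatment is confounded with technician. Clustering with radiotherapy could still be optical, so if those windows are cloudier, implant the next cohort after irradiation and compare with matched unirradiated mice.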